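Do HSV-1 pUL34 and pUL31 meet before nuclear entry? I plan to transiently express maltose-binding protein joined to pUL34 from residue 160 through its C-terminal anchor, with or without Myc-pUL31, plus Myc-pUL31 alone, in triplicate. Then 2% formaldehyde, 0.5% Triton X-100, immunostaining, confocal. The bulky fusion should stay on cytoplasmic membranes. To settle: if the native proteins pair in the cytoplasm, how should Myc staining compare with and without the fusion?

Let's draw the trap first. On its own, pUL31 uses its nuclear localization signal to enter the nucleus. If we hold a binding partner on cytoplasmic membranes, it could catch newly made pUL31 and pull Myc staining onto the endoplasmic reticulum. That only works if our bait still binds.

Now let's draw pUL34, which has 275 residues. Roughly the first 185 form the globular domain that binds pUL31, followed by a flexible linker and the membrane anchor. Starting at residue 160, we keep the linker, the anchor and only the last scrap of that domain. That scrap includes some residues that contact pUL31, but the interface depends on the folded domain, including the surface gripped by pUL31's N-terminal hook. Maltose-binding protein cannot replace it. Retention must compete with active nuclear import, so any weak residual affinity is unlikely to be enough. We could see a well-expressed, correctly placed fusion that catches nothing.

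We should therefore expect Myc staining to be predominantly nuclear and essentially the same with and without this fusion, even if the native proteins do pair in the cytoplasm. That result would tell us nothing about where they meet.

To ask the question, we should fuse maltose-binding protein to full-length pUL34, confirm that it stays on cytoplasmic membranes, and verify that it can bind pUL31, for example by pull-down. The truncated fusion then makes a useful negative control. Myc accumulating on cytoplasmic membranes only with the full-length bait would show that the proteins can pair before nuclear entry.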